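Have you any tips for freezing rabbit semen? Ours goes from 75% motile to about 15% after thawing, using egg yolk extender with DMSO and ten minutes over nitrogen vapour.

I'd look first at cooling and DMSO exposure. Check motility after chilling, after equilibration and after thawing to locate the loss.

- If it falls during chilling, cool to 5°C over 90 to 120 minutes in a water jacket.
- If it falls during equilibration, add the DMSO cold, aim for about 8% final with 0.05 M sucrose, and compare 10 with 45 minutes of exposure.
- If it falls only after freezing, keep your ten minutes but compare straws at 3, 5 and 8 cm above the nitrogen. Thaw at 37°C for 30 seconds and dilute promptly, because warm DMSO is toxic.

Remove the gel plug, discard samples containing urine and test bucks separately, since freezability varies widely. Around 35 to 45% motility is realistic. Failing that, try an acetamide and yolk extender.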